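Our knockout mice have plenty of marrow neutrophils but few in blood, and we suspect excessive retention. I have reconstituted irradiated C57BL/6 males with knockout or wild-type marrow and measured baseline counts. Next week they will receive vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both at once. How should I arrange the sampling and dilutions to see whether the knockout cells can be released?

Change the combination arm before anything else, because simultaneous dosing at these levels can kill mice quickly, wild-type controls included.

1. Administer AMD3100, then intravenous CXCL1 20 minutes later. Mice have tolerated this spacing. Never premix the agents or inject them back to back.
2. Pilot that schedule in a few chimeras of each kind, using your intended routes. The lethality is sparsely documented and other labs' results are mixed, so you need your own check. Agree on humane endpoints, observe continuously after CXCL1, and stop if distress appears.
3. Use vehicle to give every group two identically timed injections, and call the second time zero.
4. Take small samples before dosing and at one, two and three hours.
5. Divide each absolute count by that mouse's baseline, and report both count and ratio.

In controls, expect a roughly additive rise of 10- to 14-fold, at most about twice either single response. Start by diluting combination samples twofold more. Strongly retained cells may barely respond to either agent yet rise around 40-fold with the staggered pair, partly because their baseline is low.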